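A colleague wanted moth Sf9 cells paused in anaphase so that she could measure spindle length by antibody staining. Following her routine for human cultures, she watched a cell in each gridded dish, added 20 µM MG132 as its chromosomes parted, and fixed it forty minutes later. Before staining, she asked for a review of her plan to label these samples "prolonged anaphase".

That label could end up on cells that have already left mitosis. MG132 must act before cyclin B disappears, and its lag depends on cell type. Onset dosing suits human U2OS and RPE1, whereas limited evidence puts the necessary head start in Drosophila S2 at 30–60 minutes.

For Sf9, she should mark many metaphases, dose them together and film them. Plotting each fate against the time from addition to separation will show which interval, if any, leaves chromatids lastingly apart and condensed. She should then repeat the staining on cells selected from that interval.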